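Useful output often peaks before the treatment producing it reaches full strength.

Lysine hydrochloride stops glutaraldehyde from cross-linking materials. Its coloured reaction product appears fastest at an intermediate dose and more slowly with a large excess, probably because of the salt that comes with it.

Certain peptides form fibres that light can link into polymers. Forcing them to assemble more strongly, by removing their charge, can reduce linking, probably by spoiling their packing. In both cases, extra force brings its own obstacle.

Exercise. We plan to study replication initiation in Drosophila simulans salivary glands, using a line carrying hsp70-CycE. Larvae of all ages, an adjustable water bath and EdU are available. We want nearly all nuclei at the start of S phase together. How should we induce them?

Solution. We must choose a stimulus strength, and the strongest may obstruct what follows. Temperature corresponds to lysine dose or charge removal, and prompt entry to successful reaction. A severe shock might therefore leave us mixing stages that we take to be identical.

In D. melanogaster, the standard 37 °C delays and scatters entry, probably through uneven recovery from blocked transcription. The working recipe there is 30 minutes at 35 °C, using larvae about to pupate, which have little natural replication left, with dissection 70–90 minutes afterwards. Start with that, but treat it as unproven in simulans. Compare it with 37 °C and unshocked larvae at ten-minute intervals, and choose the condition that soonest gives early labelling patterns in nearly all nuclei.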